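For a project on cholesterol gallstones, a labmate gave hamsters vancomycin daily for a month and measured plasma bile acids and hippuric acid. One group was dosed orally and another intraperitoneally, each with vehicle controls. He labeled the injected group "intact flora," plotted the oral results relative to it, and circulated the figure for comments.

The "intact flora" label rests entirely on the injection route. In rats, repeated intraperitoneal vancomycin reduces secondary bile acids and hippuric acid despite largely renal elimination, so his reference could conceal microbial effects. Hamsters need separate confirmation through fecal drug assays and community profiling. He should replot each group against its vehicle and drop that reference if both lose several secondary bile acids. Hippuric acid falls too broadly across antibiotics and routes to settle matters. Elevated taurine-conjugated primary bile acids would signal gut exposure more selectively, but normal levels would not justify his label.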